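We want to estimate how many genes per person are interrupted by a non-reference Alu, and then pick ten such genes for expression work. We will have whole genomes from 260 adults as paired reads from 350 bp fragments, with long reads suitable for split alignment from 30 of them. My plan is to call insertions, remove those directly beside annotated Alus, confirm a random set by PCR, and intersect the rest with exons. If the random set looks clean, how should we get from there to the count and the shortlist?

In human genomes, Alu insertion candidates near 7SL RNA annotations are often false. This rests on PCR of gene-interrupting candidates without a matched comparison, but those are exactly the calls you want to count. They are few enough that a handful of errors would distort your result while a random PCR set still looked clean. Alu descends from 7SL, yet RepeatMasker files 7SL under srpRNA, so your Alu filter misses it.

Build the catalog in this order before you intersect it with exons.

1. For read pairs, mask 350 bp, one fragment length, on each side of reference Alus. Pairs in those flanks mimic insertions, judging by alignment inspection rather than error counts.

2. Require at least two supporting fragments at the 5′ breakpoint and two at the 3′ breakpoint, pooled across all donors.

3. For long split reads, accept one fragment across either breakpoint and omit the Alu mask, since these reads cross the junction directly.

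4. Merge calls within 100 bp, keeping the split-read coordinates where available.

5. Exclude every candidate within 200 bp of a 7SL annotation, whatever its evidence type. This removes only a small fraction of the catalog.

The widths are workable starting values whose cost in true insertions is unknown, so describe your count as applying to the sequence you searched. They come from Illumina pairs and 454 reads aligned with Mosaik to NCBI36. If your pipeline differs, plot unmasked candidate density against distance to 7SL and to Alu for each evidence type. Expect any excess to lie near the annotations. PCR a few calls from it, and mask out to that distance if they fail.

Finally, intersect the filtered catalog with exons and PCR the gene-interrupting candidates as their own group, apart from the random set. Calculate the per-person count and choose your ten genes from those that are confirmed.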